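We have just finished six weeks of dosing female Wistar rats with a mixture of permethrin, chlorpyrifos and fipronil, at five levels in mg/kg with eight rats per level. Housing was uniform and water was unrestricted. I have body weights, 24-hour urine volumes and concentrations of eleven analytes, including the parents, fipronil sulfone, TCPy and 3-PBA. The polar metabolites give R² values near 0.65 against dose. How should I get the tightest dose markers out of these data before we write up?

Your concentrations may already be about as good as you will get. The obvious move, calculating micrograms per day, could worsen most of the eleven fits. Concentrations of the parents and the sulfone may hardly respond to urine flow, so volume would mainly contribute noise. For TCPy and 3-PBA, expect a few hundredths of extra R² at best, and possibly a drop. Their scatter may owe more to uptake, metabolism and recovery than to dilution.

Support for those sizes is sparse, so let your own rats decide. See first whether dosing shifted urine output, because conversion would then reshape the dose response. Calculate concentration times volume, and divide by weight as well if weights vary.

Among detects, regress log concentration on log volume after removing each dose group's means. Pure dilution gives −1, flow independence gives zero, and you need a slope below −0.5 to reduce log-scale scatter.

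Then resample rats within groups, refitting both measures each time, and adopt amount only where the interval for the R² gain is persuasive. Finally, check rank correlations and whether adjacent doses separate, especially the top two.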